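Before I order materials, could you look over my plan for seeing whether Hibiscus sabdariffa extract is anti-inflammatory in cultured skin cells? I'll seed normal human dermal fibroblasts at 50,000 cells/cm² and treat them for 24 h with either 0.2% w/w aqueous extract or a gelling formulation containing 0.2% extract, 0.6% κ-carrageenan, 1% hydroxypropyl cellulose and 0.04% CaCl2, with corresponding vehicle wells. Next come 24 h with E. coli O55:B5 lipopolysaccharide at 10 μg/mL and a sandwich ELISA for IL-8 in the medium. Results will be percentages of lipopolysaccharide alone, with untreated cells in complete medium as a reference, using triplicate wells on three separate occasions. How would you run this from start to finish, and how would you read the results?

The carrageenan catches my eye first. It's a sulfated polymer that can gel with the cations in medium, and IL-8 is a basic, heparin-binding protein. At about 6 mg/mL of polymer against nanograms of IL-8, even leftover gel could hold back some of your analyte. Carrageenan can also stimulate IL-8 release, pushing the other way. Would either make the extract look active? Your gel vehicle shares both effects, so that comparison should hold, provided enough signal remains. A known IL-8 spike in cell-free wells, with blank and loaded gel handled as usual, will tell you that.

I'd let the fibroblasts attach overnight, then apply aseptically prepared treatments and vehicles, with the same final extract and serum concentrations in both arms. Hibiscus is acidic, so check the medium's pH, although the buffer should largely cope at 0.2%. After 24 h, remove the treatments, wash all wells alike, and add lipopolysaccharide in complete medium, giving the untreated reference medium alone. Collect the medium 24 h later, spin it and freeze aliquots. Count viable cells in the same wells, since fewer cells would also make less IL-8. Run the ELISA at dilutions within the standard curve.

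To read it, first confirm that lipopolysaccharide raises IL-8 well above the untreated level. Average each occasion's triplicates, giving n = 3. Plot percentages of lipopolysaccharide alone, but analyse log concentrations with occasion as a block, comparing each treatment with its own vehicle.

Lower IL-8 than vehicle, with viability preserved, means that pretreatment with the extract dampens this inflammatory response. If blank and loaded gels lower it equally, the effect belongs to the base. If only the aqueous extract works, limited release from the gel is the first explanation I'd consider. You can go ahead and order.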